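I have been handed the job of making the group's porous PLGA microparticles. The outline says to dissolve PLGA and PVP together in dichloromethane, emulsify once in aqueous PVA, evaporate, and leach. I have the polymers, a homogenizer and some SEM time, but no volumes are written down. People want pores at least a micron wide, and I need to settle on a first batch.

Pore size in these particles climbs and then drops steeply as the oil-to-water ratio increases, so the missing volumes are my first decision.

My instinct is to stay under the solubility of dichloromethane, around 1–1.5% v/v, and harden the droplets before they lose PVP. But with an 80/20 blend, 1% would leave me submicron pores. I cannot pour generously either, because from 3% the pores dwindle or vanish. I want 2–2.5%, a little beyond saturation. Perhaps that gives PVP domains time to grow without escaping, though this explanation is untested.

I will multiply the bath volume by 0.02, so a 50 mL bath gets 1 mL of solution at 200 g/L total polymer. After leaching, I will confirm by FTIR that the PVP is gone and measure pores on several particles.

If they look fine-grained, the image alone will not tell me which way I missed. The window also has little support beyond one formulation. I should therefore prepare 1.5%, 2.5% and 3% alongside my 2% batch, leaving the blend alone until I have seen them all.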